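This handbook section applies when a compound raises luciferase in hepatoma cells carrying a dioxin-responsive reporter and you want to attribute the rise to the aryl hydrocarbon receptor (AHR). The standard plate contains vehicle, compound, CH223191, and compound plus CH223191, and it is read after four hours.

1. Titrate CH223191 against each agonist beside a 1 nM TCDD control, because blockade depends on the ligand.

2. Do not rely on molar excess. Expect 100 nM SU5416 with 10 µM antagonist to read near SU5416 alone, although its signal requires AHR. Evidence for this is limited and mixed, so confirm it locally.

3. When TCDD is blocked but your compound is not, compare AHR-deficient cells with wild-type or restored cells. Induction that disappears with the receptor shows dependence, which a failed block cannot exclude.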